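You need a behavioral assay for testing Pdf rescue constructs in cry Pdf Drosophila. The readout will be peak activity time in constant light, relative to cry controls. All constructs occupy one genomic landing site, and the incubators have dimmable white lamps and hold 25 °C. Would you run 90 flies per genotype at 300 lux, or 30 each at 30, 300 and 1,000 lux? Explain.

Model answer: Position effects need not concern us, since the constructs share a landing site. However, the first design defines a defect at just one level of an environmental input. Where genotypes differ in their response to that input, extra replicates sharpen the estimate without showing whether it holds elsewhere.

Here the input is light, still sensed through the visual system. By an unknown mechanism, cry Pdf flies peak later than controls in dim light and earlier in bright light, while cry controls barely move. At 300 lux alone, a successful rescue would probably suggest that PDF delays activity, when dim light would suggest the opposite.

Choose the second design, because the defect itself changes sign with brightness. Measure intensity at the tubes and keep entrainment identical. Take each fly's fitted cosine peak on day two, before double-mutant rhythms fade, and compare circular means at every level, including unrescued flies. Repeat the series, and call a rescue complete only if it restores control timing at all three intensities.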